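Dear student,

When treated and untreated bacterial films release equal amounts of violet stain into ethanol, it is tempting to say that treatment did nothing. Yet treated films can hold back more dye, possibly because their cells attach more densely. A second extraction, with acetic acid, exposes the difference. Any comparison can go wrong like this when its two sides leave different shares behind. Now to your proposal.

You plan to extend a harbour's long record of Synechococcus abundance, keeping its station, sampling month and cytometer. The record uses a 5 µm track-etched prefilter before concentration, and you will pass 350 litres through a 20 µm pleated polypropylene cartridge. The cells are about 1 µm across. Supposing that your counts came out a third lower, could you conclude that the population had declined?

Your old and new samples would pass through different materials, and unequal retention can create a difference as easily as hide one. Your counts correspond to the dye in the ethanol, and cells in the cartridge to the dye still on the film. The membrane has discrete holes, whereas the cartridge probably snags cells within a mat of fibres. You could report a decline in an unchanged harbour.

So no, you couldn't. Despite its larger rating, a 20 µm pleated cartridge can itself lose about a third of these cells. You have no equivalent of the acid extraction, so prevent the loss. Begin with 35 µm pleated polypropylene, which on limited evidence matches the membrane at over 90% recovery. Run diluted culture through the entire rig with each, in replicate, and divide the cartridge's recovery by the membrane's. Join the two records only if that ratio is near one, and stays there with harbour water at full volume.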